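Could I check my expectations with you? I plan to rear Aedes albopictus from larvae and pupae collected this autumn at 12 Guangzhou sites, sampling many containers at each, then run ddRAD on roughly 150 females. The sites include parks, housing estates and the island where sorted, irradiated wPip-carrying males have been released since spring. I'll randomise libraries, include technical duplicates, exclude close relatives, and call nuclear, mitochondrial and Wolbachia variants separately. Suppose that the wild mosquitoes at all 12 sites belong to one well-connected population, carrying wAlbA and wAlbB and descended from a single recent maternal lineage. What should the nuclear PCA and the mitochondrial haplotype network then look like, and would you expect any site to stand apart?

Nuclear SNPs track interbreeding, while mitochondria pass down the maternal line alongside Wolbachia. Released males therefore contribute no mitochondria, and their matings with wild females yield essentially no viable offspring. Could stray released females have bred on the island? They would have to escape sorting and then remain fertile after irradiation, which sterilises females very effectively. That's unlikely, and wPip reads would flag their offspring anyway.

So I'd expect one diffuse PCA cloud, with sites overlapping and each leading axis explaining little variance. The network should show one dominant haplotype shared across sites, perhaps with a few rare variants a step or two away. No site should stand apart, including the island.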